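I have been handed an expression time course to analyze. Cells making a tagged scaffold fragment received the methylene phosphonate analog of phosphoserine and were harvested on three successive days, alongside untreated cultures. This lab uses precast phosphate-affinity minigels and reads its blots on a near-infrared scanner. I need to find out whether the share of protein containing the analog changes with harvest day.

Protein carrying this analog can move far more slowly through Phos-tag than its phosphoserine or serine counterparts, whatever I might predict from pKa. If I wait for those two to separate, I risk smearing my signal into the background. I will leave them merged and stop as soon as the analog forms a sharp, separate band. I cannot assume the spacing in these precast gels, so I will set the time with all three standards. Then I will blot and scan full lanes, scoring the high, analog-dependent band as upper / (upper + lower).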